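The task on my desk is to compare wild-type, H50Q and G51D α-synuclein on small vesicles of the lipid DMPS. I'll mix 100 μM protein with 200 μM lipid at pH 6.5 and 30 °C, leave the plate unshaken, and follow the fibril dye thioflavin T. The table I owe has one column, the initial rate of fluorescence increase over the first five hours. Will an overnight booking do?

That single column holds initial rates, so everything I need happens within five hours. I would need 400 h if I were ranking eventual signals. On unshaken DMPS vesicles, H50Q starts low and passes wild type by 100 h, while G51D lies flat for about a week before becoming far brighter than wild type. But a rise next week cannot alter a slope measured on the first afternoon. If G51D's slope is near zero, that is its correct entry. I'll take the overnight slot and fit the early traces as usual.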